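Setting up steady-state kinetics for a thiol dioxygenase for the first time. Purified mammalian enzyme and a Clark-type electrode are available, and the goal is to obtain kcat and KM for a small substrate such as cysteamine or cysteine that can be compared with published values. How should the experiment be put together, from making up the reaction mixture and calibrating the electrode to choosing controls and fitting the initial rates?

Match the pH, temperature, buffer and glycerol content of the paper you want to compare with. Otherwise, start with air-saturated 50 mM HEPES, 50 mM NaCl, pH 7.5, at 25 °C. Concentrated glycerol can raise kcat/KM for cysteamine severalfold in mouse cysteamine dioxygenase (ADO), though other thiol dioxygenases may not respond. A few percent does little, but keep the final percentage constant and report it, counting carryover from the enzyme stock. Prepare neutralized thiol fresh and check it with Ellman's reagent. Omit added iron and reductant initially, since both can increase background oxygen consumption.

Fit a fresh membrane and calibrate at your working temperature and stirring speed, using air-saturated water (about 255 µM oxygen at 25 °C at sea level) and dithionite for zero. Rinse thoroughly afterward. Correct for lower oxygen solubility if using concentrated glycerol.

Seal 1 mL of buffer and substrate without bubbles, record the background for two minutes, then inject enzyme, starting near 1 µM. Fit the first 10% of oxygen consumption after mixing and subtract the background. Scout 0.1 to 30 mM substrate, then run eight concentrations spanning 0.2 to 5 times KM in triplicate.

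Check that enzyme alone gives no rate and that doubling enzyme doubles the rate. A lower slope with catalase indicates peroxide formation, often from thiol autoxidation. Confirm the sulfinate product once by HPLC or LC-MS, which is also your fallback assay if background dominates.

Fit the Michaelis-Menten equation by nonlinear regression, adding substrate inhibition only if rates decline. Divide Vmax by enzyme concentration for kcat, reporting it both per protein and per measured iron. Call the constants apparent, since air may not be saturating.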